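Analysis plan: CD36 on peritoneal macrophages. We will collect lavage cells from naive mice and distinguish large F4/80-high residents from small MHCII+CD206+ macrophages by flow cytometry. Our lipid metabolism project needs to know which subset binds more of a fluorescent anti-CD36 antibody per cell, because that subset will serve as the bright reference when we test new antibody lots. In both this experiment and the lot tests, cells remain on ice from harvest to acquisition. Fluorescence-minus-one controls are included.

We will subtract each subset's background from its median CD36 intensity, compare subsets within each mouse, and choose the brighter one.

Cold staining can mislead when it is used to predict fatty acid uptake at 37 °C. MHCII-high cells gain surface CD36 within 20 minutes of warming, and the dimmer MHCII+CD206+ subset takes up more BODIPY C16 than residents do. Our cells are never warmed, however, and our endpoint is antibody binding itself. The cold stain measures exactly that, so no warmed aliquot or metabolic panel is needed.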